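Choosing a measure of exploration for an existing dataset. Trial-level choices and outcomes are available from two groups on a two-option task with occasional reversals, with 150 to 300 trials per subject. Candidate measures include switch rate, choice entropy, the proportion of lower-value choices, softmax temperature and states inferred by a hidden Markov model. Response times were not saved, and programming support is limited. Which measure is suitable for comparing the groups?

Use switch rate, split by whether the previous trial was rewarded. It needs no learning model, can be calculated in a spreadsheet and should be reasonably stable with 150 to 300 trials. Make switching after a win the primary measure, since leaving an option that has just paid is the closest simple index of exploration. Report switching after a loss alongside it, as that also reflects ordinary learning.

Calculate both proportions for each subject, dropping trial pairs that span a break or missed response. Compare groups with Welch's t test, or a Mann-Whitney test if many rates are near zero, and give effect sizes with confidence intervals. If someone can run R, a mixed logistic regression of switching on group, previous outcome and their interaction, with subject intercepts and outcome slopes, handles unequal trial counts better. Repeat the comparison on the plateau before the first reversal, where habit and value agree, if there are enough trials. Dropping just five to ten trials after each reversal may not be enough, because habit can pull people back to the old favourite for dozens of trials. Check that the groups experienced similar reward rates and numbers of reversals.

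Softmax temperature is the best alternative if you need to account for learned values and can get some help. The hBayesDM package in R has ready-made reversal models, but temperature trades off against learning rate and absorbs unmodelled perseveration, so check parameter recovery. The proportion of lower-value choices inherits those problems and counts staying with the old winner as exploration, so a group with stronger habits can look more exploratory. A hidden Markov model is worthwhile if you specifically need to identify bouts of exploration, but takes the most programming and validation. Skip overall choice entropy, because someone who tracks reversals perfectly can choose each option half the time and look maximally random.

With two options, none of these cleanly separates deliberate information seeking from lapses, and response times would not have settled that. Plot accuracy around reversals to help with interpretation: more switching with faster recovery suggests useful sampling, whereas more switching with poorer accuracy throughout suggests noise. Report the result as a difference in switching, with exploration as one interpretation.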